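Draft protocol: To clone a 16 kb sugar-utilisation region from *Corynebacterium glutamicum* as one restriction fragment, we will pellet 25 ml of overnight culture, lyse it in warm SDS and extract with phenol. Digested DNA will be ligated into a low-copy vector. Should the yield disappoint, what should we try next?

Comments: This asks a mild treatment to free something fragile from a resistant cell. When mildness fails, force is tempting, but it raises yield at the expense of length. Here longer detergent treatment may still release nothing, while beads can leave 2–8 kb pieces, making your region seem unclonable.

Try Zymolyase, even though its yeast glucan substrate is absent. It also contains protease, which may assist the detergents. The combination can deliver about 20 kb, on evidence from a single isolate.

1. Suspend the pellet in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80.
2. Add 30 units of Zymolyase 100T, not purified glucanase.
3. Hold at 50°C for 30 minutes, then 37°C for 3 hours.
4. Extract by inversion and confirm the length before digesting.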